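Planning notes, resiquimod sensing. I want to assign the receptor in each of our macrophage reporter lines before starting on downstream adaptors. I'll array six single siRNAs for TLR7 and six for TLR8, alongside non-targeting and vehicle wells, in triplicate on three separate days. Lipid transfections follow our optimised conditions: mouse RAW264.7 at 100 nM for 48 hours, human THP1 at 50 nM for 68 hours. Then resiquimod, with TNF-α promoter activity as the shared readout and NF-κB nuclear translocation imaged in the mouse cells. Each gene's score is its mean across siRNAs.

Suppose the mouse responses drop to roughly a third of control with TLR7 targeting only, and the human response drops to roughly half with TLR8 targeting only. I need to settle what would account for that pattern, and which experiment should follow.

Resiquimod activates human TLR7 and TLR8, whereas mouse TLR8 responds very poorly to it. RAW264.7 cells have functional TLR7, and human monocytic cells generally favour TLR8, so the pattern fits both receptor pharmacology and expression.

Unequal knockdown could still mimic a preference. Supply is not limiting: in an illustrative 50 μL well, 50 to 100 nM provides roughly 10¹² duplexes, or over 10⁸ per cell for 10,000 cells, against the hundreds to thousands needed in the cytosol. Delivery is shared by both targets within each line and evidently works. For a receptor half-life of very roughly 12 to 24 hours, 48 hours allows two to four half-lives and 68 hours about three to six. Residual protein, untransfected cells and weak siRNAs included in the mean can therefore readily explain the remaining third or half of the response.

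To reverse an assignment, nearly all six siRNAs against the other receptor would have to fail, or that protein would have to be unusually stable or in large excess. Even if each sequence had only an even chance of working, six failures would occur roughly 2% of the time. It would also have to happen in just the direction that known biology predicts. Unequal depletion could hide a minor TLR7 contribution in THP1, but is unlikely to have created the pattern.

The likeliest explanation is that resiquimod signals mainly through TLR7 in RAW264.7 and mainly through TLR8 in THP1, reflecting species and cell-type differences. The next experiment should measure both transcripts by qPCR in each line, at baseline and after knockdown, to confirm depletion and show whether THP1 expresses appreciable TLR7. Adaptor work can then proceed, starting with MyD88 and using the best TLR7 and TLR8 siRNAs as the respective positive controls.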